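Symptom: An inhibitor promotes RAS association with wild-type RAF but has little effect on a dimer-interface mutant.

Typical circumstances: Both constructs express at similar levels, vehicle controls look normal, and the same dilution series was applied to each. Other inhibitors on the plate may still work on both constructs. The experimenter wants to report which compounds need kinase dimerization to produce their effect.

Possible cause: The mutant may bind less drug. Interface mutations can affect the pocket from a distance, probably through conformational coupling. With BRAF R509H, expect several-fold weaker binding of type I inhibitors and little change for type II. That pattern rests on few compounds, so test each of yours.

Diagnosis: Start with tracer displacement on purified wild-type and mutant kinase domains. Determine the tracer Kd separately for each, then calculate Ki = IC50 / (1 + [tracer]/Kd). If an IC50 approaches the protein concentration, use less protein, because depletion hides affinity differences.

Remedy: Where the mutant Ki is higher, extend the cellular titration by at least that factor, since a curve shifted to the right can look flat. Measure dimerization across the same doses, and compare EC50 values and unnormalized amplitudes.

Interpretation: A missing response supports a dimer requirement when binding is preserved, or both proteins are demonstrably saturated, and dimers are absent. A surviving response is inconclusive if the drug still dimerizes the mutant. If no mutant meets both conditions, report the requirement as unresolved.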